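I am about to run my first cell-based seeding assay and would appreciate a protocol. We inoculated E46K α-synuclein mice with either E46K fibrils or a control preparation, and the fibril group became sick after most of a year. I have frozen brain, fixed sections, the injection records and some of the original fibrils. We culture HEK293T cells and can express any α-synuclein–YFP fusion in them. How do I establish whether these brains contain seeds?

Your most important decision is the reporter, and I recommend full-length α-synuclein–YFP containing both E46K and A53T. Plain E46K looks like the right partner, but it can show nothing even when the brain is packed with inclusions. A possible reason is that your cells divide roughly once a day, thinning out aggregates that grow slowly. E46K would let the reporter take on the seed's shape, and A53T would make it assemble quickly enough. Your long incubation hints at slow seeds, though a low titer could also explain it.

1. Prepare the double mutant, with an E46K-only line for comparison. Reconsider this choice whenever the inoculum or host changes. Multiple system atrophy seeds, for example, are blocked by E46K and need wild-type or A53T reporters.

2. Validate the lines on brains in which you have independently confirmed aggregates. Your original fibrils are not enough, since fibrils can seed reporters that the resulting brain material will not.

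3. Expose cells to the extracts for about four days, then divide each well's total aggregate fluorescence by its cell count.

4. Run control-inoculated brain on every line, because backgrounds can differ severalfold. Retain the line that best distinguishes confirmed positives from its own controls.

5. Follow up negatives by staining for phosphorylated α-synuclein and blotting for insoluble total α-synuclein. Finding aggregates suggests that the reporter is unsuitable. Assay healthy-looking mice too, as seeds can exist without symptoms or stained inclusions.

6. Follow up positives by estimating carryover. Multiply the injected mass by the fraction of the brain in one well, and divide by the well volume. Titrate your original fibrils to find the detection limit, and make sure the estimate is far below it.

This advice rests on little evidence, all from one cell type, and the speed explanation has not been directly tested. Your side-by-side validation will show whether it holds for your animals.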